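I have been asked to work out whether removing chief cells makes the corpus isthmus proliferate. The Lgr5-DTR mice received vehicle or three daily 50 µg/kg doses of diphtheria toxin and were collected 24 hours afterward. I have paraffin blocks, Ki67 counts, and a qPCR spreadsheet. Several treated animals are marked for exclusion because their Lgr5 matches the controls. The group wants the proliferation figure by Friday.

My answer depends most on which mice go into the figure, so I need to revisit those exclusions. They assume that each surviving cell keeps its usual Lgr5 output. But Lgr5 responds to Wnt signaling, and losing chief cells raises stromal Rspo3. Induction in the remaining gland and isthmus could hold the total at control levels with hardly any chief cells left. I might be discarding well-ablated animals, and an Lgr5 in situ would not settle it.

I will cut every block and stain for gastric intrinsic factor (GIF), GSII, and Ki67. In matched regions, I will count GIF+ cells per vertical gland, tallying GIF+GSII+ cells apart because they may be transitional. Each mouse gets a depletion score of 1 − (its count ÷ the vehicle mean).

There is no validated threshold, so I will pilot 80–90% and fix the rule before comparing proliferation. Histology must also show missing chief cells.

Support for this compensation is thin and varies between labs. I will plot Lgr5 against my counts to check it here, then compare Ki67 between confirmed ablations and controls.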